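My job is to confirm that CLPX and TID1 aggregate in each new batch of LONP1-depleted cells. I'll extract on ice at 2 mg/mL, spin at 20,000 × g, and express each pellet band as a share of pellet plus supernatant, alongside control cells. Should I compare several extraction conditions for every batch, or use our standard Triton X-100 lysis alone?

Most people would worry that depletion changes protein abundance, but I'm scoring shares, so a stronger band overall won't fool me.

What gives me pause is putting a single label on everything that sediments. Any unrelated contribution would then inflate my answer. In yeast nuclei, a stain used to measure trimmed DNA ends also lights up clumps of unknown nature, so total brightness should overstate trimming.

For that to hurt me, much of my target would have to pellet in an easily dispersed form. The membrane protein COX2 does so in these cells, and sonicating before the spin largely frees it. But CLPX and TID1 are matrix proteins that remain insoluble after LONP1 depletion with or without sonication. Tougher extraction would give the same verdict.

I'll use the standard Triton lysis alone, blot equivalent volumes, and read an increased pellet share as aggregation.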